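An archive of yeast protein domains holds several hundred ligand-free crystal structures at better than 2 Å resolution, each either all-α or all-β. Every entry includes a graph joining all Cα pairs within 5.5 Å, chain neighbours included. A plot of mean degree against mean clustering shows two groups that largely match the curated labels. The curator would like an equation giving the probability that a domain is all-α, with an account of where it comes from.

Fit an ordinary logistic regression to the two averages already in hand. The justification starts from chain geometry.

Consecutive Cα atoms lie about 3.8 Å apart, so every graph contains its backbone. A helix also brings residues two and three positions apart to roughly 5–5.5 Å, closing triangles. An extended strand holds them farther apart, so sheets should close few.

Each of E links has two ends, giving N residues a mean degree of k = 2E/N. A residue with d neighbours has d(d−1)/2 neighbour pairs. If t pairs are linked, the closed fraction is 2t/[d(d−1)], whose residue average is C. Taking the log odds as linear gives

P(all-α) = 1/[1 + exp(−a − bk − cC)].

This argument fails at 7–8.5 Å, where sheets also form triangles, and at 5.0 Å, where little beyond backbone survives. Such graphs would need a cutoff sweep. The archive uses 5.5 Å and its classes already separate, so nothing needs rebuilding. Estimate a, b and c on training families, and report each class's accuracy on the others.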